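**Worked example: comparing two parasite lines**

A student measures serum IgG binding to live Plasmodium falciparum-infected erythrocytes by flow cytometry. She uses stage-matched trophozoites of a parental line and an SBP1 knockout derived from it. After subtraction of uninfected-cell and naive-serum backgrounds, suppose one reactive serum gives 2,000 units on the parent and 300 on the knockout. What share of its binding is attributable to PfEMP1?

Direct subtraction misleads when the comparison cells still display PfEMP1, as var promoter knock-downs appear to do. Such cells need mild trypsin before serving as a baseline. Here the comparison line lacks SBP1, which is required to bring PfEMP1 to the surface, so the ordinary calculation applies without digestion.

The PfEMP1 share is (2,000 − 300)/2,000, or 85%. The other 15% represents all remaining surface targets collectively. As usual with this knockout, the estimate could run high if the deletion also keeps other antigens off the surface.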